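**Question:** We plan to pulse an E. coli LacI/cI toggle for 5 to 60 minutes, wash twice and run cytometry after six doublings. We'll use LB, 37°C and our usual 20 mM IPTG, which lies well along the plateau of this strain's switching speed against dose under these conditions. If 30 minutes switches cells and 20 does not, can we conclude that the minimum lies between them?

**Best answer:** A limit measured at one habitual strength invites doubt, because too weak an input can hide a real response. For example, an inhibitor dose chosen for one form of the proteasome leaves a less sensitive form partly working, so its target is undercounted. With toggles, a dose suited to continuous induction can make a switch capable of recording half an hour appear to need several hours.

That error requires room for extra inducer to speed things up. Your dose is already on the plateau for switching speed itself, in the same strain and medium, so that room is absent.

Yes, you could draw that conclusion. Run the single-dose series, set the gate on uninduced cells, and report the interval with the concentration, switched fraction and time since washout.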